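An ingredient supplied in great excess can govern a process through effects that would be negligible in a trace. Microscopists anchoring biotin-tagged actin filaments to avidin may add concentrated salt to discourage stray sticking, yet obtain an almost empty surface. The salt probably screens the electrical attraction that brings the filaments in. A supporting ingredient thus decides the outcome.

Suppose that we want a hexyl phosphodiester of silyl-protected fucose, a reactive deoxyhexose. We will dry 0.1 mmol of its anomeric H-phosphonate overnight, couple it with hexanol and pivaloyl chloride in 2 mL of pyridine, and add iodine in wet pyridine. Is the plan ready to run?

The solvent outnumbers the sugar more than two hundredfold, enough to magnify a slow side reaction. Like the salt, pyridine could defeat the process it serves, although by different chemistry. With silylated azidoarabinose it can displace the activated anomeric phosphorus group, making an N-glycosyl pyridinium salt a major by-product. For fucose this loss is only a suspicion, but it merits a pilot.

Salt can simply be lowered, whereas a solvent needs replacing. Run a small portion as planned and another in hindered 2,6-lutidine, with five equivalents of hexanol and 4.5 of pivaloyl chloride. Follow the latter by ³¹P NMR for about a day, then oxidise with iodine in 50:1 lutidine/water. The arabinose yield, about 40%, is only a guide. Examine both crude mixtures by mass spectrometry before extraction, and adopt lutidine if it suppresses a pyridinium adduct and delivers more diester.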